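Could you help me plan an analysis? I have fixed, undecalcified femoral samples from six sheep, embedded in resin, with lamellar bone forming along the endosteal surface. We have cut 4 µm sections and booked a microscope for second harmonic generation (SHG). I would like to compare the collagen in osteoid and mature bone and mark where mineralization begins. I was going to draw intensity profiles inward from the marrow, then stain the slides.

Map mineral on the very section you image by SHG, and use that map to identify the tissues. Expect deep osteoid to be brighter than mature bone even though it has far fewer fibrils. Its molecules appear already ordered, and mineral may suppress the bone's signal. Profiles alone would rank fibril content backwards and put the front too near the marrow by the band's width, which varies around 8 µm.

Work in this order:

1. Leave the section unstained and capture both tissues in one frame, with 910 nm excitation and 450–460 nm detection. Adjust the gain on the osteoid so it does not saturate.

2. Map calcium and phosphorus on that section, adding backscattered electron imaging if convenient. Serial sections differ too much to substitute.

3. Register on osteocyte lacunae. Never fit the outer edges, because high-energy backscatter can miss osteoid. Provisionally mark the adjoining band with SHG but little or no mineral as deep osteoid, and take the front from the mineral map.

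4. Rotate crossed polarizers. Deep osteoid should show birefringent bands continuous with the lamellae, whereas any superficial osteoid lacks birefringence. Goldner trichrome on neighboring sections may show the deep layer red and fibrillar regions blue-green.

5. Compute (osteoid intensity − background)/(bone intensity − background) for neighboring areas with similar lamellar orientation. Use the calcium profile to handle the roughly 10 µm mineralization gradient separately. Expect a ratio above one, and estimate its size across your sheep.

6. Assess fibrils by transmission electron microscopy. Small-angle X-ray scattering is an alternative, but a missing 67 nm reflection is inconclusive alone, since mineral strengthens it.

The evidence for this ordering is limited, and attenuation is a hypothesis you could probe by decalcifying and reimaging a section. Some surfaces will have no deep layer. Do not assume the ordering for superficial osteoid, woven bone, thick specimens or decalcified material.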